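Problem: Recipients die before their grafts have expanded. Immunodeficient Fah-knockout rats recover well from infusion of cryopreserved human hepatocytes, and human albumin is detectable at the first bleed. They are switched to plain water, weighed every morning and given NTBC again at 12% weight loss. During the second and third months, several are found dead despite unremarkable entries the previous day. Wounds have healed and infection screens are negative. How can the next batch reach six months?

Likely cause: Rescue is arriving too late, because rat weight does not dependably reveal liver damage.

Remedy: Restore NTBC on preset dates. Beginning one week before transplantation, give 0.2 mg/L for 7 days and 5 mg/L for 4 days, and repeat throughout. The lower dose still needs this time limit, as nine-day stretches can kill about half. Rescue sooner for illness or falling weight, but never later because animals seem healthy. Evidence for these timings is limited, so first verify survival, enzymes and fibrosis over repeated cycles in a few untransplanted rats.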